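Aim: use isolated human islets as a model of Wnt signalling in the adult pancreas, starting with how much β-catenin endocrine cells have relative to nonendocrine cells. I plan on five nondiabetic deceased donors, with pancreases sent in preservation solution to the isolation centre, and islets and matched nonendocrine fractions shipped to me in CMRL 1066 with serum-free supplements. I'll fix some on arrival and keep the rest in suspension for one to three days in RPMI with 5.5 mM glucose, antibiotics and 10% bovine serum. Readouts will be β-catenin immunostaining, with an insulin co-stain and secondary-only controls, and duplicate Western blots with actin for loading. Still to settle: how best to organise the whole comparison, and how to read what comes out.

The central question is whether β-catenin can remember its level in the donor. Roughly, cold storage lasts 6–12 hours, isolation several more, and recovery and shipping one to three days. Free β-catenin turns over in about an hour, and the larger cadherin-bound pool over hours to a day. Cold slows this, but the time spent warm allows much of the protein to be replaced before arrival. Meanwhile, digestion removes matrix, vessels and neighbouring cells, and junctions remodel. Serum then adds new growth signals. A twofold shift is plausible and could erase a twofold native difference. Fixing on arrival therefore gives no native baseline, and neither secondary-only controls nor actin would reveal the change.

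The comparator also drifts. Acinar cells die or become duct-like within a few days, so the two fractions will not change in parallel. Islet preparations also commonly contain roughly 10–50% nonendocrine tissue, which compresses differences on blots.

The comparison should therefore be anchored on intact pancreas, with a piece from each donor fixed before digestion, ideally at procurement. Endocrine and neighbouring exocrine cells should be measured in the same section, adding chromogranin A because insulin misses other endocrine cells. Post-isolation, arrival and day one to three samples, processed identically, then form a time course, with and without serum. The likeliest outcome is weaker endocrine than exocrine staining in tissue, with the gap narrowing as isolated islets gain β-catenin. Similar levels in the shipped fractions should not be read as similar levels in the body. Score membrane and nuclear signal separately, and measure AXIN2 before inferring Wnt activity.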